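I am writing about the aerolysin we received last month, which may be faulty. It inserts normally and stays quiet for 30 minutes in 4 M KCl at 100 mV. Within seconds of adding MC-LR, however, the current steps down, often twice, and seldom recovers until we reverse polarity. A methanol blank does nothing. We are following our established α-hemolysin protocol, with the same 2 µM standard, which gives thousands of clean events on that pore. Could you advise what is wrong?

Your aerolysin is probably fine, given its normal insertion, quiet baseline and clean blank. Most likely, 2 µM MC-LR is too much for this pore, which needs about fortyfold less. Aerolysin is narrower than α-hemolysin, captures the peptide efficiently in 4 M KCl and can hold it much longer, so a second molecule may arrive before the first leaves. That would explain the two steps and the release on reversal, although one molecule sticking in two positions could look similar.

Start with a clean chamber and about 20 nM MC-LR, then increase gradually to about 50 nM, making sure events have one level and return to baseline individually. Check the open current first, since two pores blocking in turn would also give two steps.

Once diluted, MC-LR should record well at 100 mV. If single blockades still stick, work upward toward 160 mV in 20 mV steps, comparing durations, since higher voltage helps drive the peptide through. Run a blank at each voltage to rule out pore closure. If sticking persists, try 1 to 2 M KCl, which may weaken hydrophobic binding at some cost in signal and capture. A brief automatic polarity reversal after blocks lasting over ten seconds will keep you recording without cutting normal long events short, provided you exclude those blocks and resets from dwell times and event rates.

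If none of this helps, try a fresh aliquot and send us the lot number with traces from before and after addition, so we can check the batch.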